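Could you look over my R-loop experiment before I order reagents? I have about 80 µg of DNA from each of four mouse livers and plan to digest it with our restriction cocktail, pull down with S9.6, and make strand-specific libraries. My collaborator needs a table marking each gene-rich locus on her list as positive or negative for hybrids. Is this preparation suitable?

A hurried review might reject your cocktail for giving broad peaks, and send you off optimizing a digest that would add nothing to the table. Restriction digestion misleads when peak edges are read as R-loop boundaries, because those edges mostly mark cut sites. Boundary work calls for mung bean nuclease, at 5 U in 100 µl overnight at 37 °C, which cuts junctions and preserves hybrids. S1 is an unreliable substitute for that job.

Your collaborator wants presence or absence by locus, and you have abundant DNA, so go ahead as planned.

1. Digest with the cocktail and confirm digestion on a gel.
2. Purify the DNA, save an input sample, and treat a matched portion with RNase H.
3. Carry out your usual S9.6 pulldown and strand-specific library preparation.
4. Call peaks against input for each liver.
5. Mark a locus positive when enrichment is reproducible across animals and disappears with RNase H.

Label the remaining loci as having no detected hybrid, and send her the table.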